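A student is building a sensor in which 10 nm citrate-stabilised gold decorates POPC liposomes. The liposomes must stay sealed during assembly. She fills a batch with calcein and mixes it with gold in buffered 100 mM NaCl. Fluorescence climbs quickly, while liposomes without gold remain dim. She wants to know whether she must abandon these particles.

**Question 1. Has she shown that gold alone opens the liposomes?**

She has not, because every liposome that met gold also met salt. Her control excludes leakage from NaCl alone, but would look identical if leakage needed both. In low salt, such particles can attach to and curve the bilayer while hardly any dye escapes.

**Question 2. Which experiment should guide her decision?**

She should split one batch between NaCl and sucrose media of identical buffer and pH, each matched to the measured internal osmolarity. In each, she records fluorescence without gold and with the same gold dose, then lyses with Triton. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), where F is the reading with gold and Fblank is that medium's gold-free reading.

**Question 3. What if only the saline sample leaks?**

Low-salt assembly may then work, although a sensor used in saline could still leak. She should exclude protection by sucrose by omitting both osmolytes, with a blank for osmotic leakage. She also needs electron microscopy to confirm attachment, which dye retention cannot establish.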